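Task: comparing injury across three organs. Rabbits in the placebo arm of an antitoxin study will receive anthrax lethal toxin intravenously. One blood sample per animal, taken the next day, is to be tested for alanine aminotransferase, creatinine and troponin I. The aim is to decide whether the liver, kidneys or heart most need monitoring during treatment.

**Likely fault:** One sample can miss the cardiac peak. In rabbits dosed intravenously, troponin peaks at 48 h or keeps rising through 72 h, so a next-day value may understate heart injury. Waiting for illness is not a safe rule either. In some mice, markers rise early and can be normal by the time signs appear, although that decline is not a consistent finding across laboratories. Liver and kidney markers need not follow the same clock.

**Check:** Run a small pilot with ear bleeds at about 24 and 48 h, and at 6–8 h if practical. Continue to 72 h if troponin is climbing and welfare limits permit. Record the onset of signs, and sample sooner if the rabbits sicken quickly. Bleed vehicle controls in the same way at the same hours. Routine sections show heart changes in rabbits at 72 h, but a normal section alone does not exclude injury.

**Action:** Replace the single draw with serial samples, measure all three markers in each, and judge every organ over its whole time course.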